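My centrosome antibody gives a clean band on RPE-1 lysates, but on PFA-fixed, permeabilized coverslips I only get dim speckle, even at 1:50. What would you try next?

I'd try cold methanol fixation. PFA often masks epitopes in the densely packed centrosome, so an antibody can work well on a blot and still miss its target in cells.

Put coverslips straight into methanol at -20°C for 5 to 10 minutes, rehydrate in PBS without letting them dry, and block in 3% BSA for 30 minutes. Try the primary at 1:200 and 1:1,000 overnight at 4°C, since 1:50 may be adding speckle. Spin the diluted antibody for 10 minutes at top speed to remove aggregates.

Co-stain for gamma-tubulin with an antibody from another species, and include a secondary-only control. You're looking for one or two dots at the marker, so take z-stacks, as they're easy to miss in a single plane.

If cytoplasmic background hides the dots, extract for 30 to 60 seconds in 0.1% Triton in PHEM before fixing. If gamma-tubulin looks good but your protein is absent, check mitotic and serum-starved cells, because some centrosomal proteins are recruited only at particular stages.

If those are blank too, the antibody may recognize only denatured protein, and I'd move to one against another region or a tagged construct at low expression. Once you do see dots, confirm that they fade with siRNA.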